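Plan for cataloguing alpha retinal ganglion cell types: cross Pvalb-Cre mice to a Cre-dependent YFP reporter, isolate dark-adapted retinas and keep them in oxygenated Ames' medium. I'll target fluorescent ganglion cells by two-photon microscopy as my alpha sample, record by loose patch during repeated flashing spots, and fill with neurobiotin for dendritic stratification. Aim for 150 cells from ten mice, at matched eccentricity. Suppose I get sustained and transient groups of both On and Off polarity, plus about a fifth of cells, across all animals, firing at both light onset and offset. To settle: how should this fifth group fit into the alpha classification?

Let's follow one of these cells. At some point it expresses parvalbumin, Cre switches on YFP, and it stays fluorescent for life. Nothing in that history requires it to be alpha. Pvalb-Cre labels several ganglion cell types, including bistratified On-Off cells, so non-alpha cells could easily supply a fifth of our sample. They would appear in every animal because every animal carries the same driver.

Next, our cell is isolated, waits in Ames' medium, and experiences laser scanning and repeated flashes. Could it become light-adapted enough to reveal an opposite-polarity response? That can happen, but we would expect it to track exposure, and the cell would keep its single alpha-like arbor. With oxygenated tissue and four conventional groups alongside, this is the less likely explanation.

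So we should leave the fifth group outside the alpha classification, as probable non-alpha On-Off cells. We expect their fills to show smaller somata and mostly bistratified dendrites. Let's co-stain for ChAT and test moving bars to identify direction-selective cells. We should also verify alpha identity in all five groups using large somata, wide monostratified arbors, and SMI-32 and osteopontin staining, because YFP alone cannot establish it.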